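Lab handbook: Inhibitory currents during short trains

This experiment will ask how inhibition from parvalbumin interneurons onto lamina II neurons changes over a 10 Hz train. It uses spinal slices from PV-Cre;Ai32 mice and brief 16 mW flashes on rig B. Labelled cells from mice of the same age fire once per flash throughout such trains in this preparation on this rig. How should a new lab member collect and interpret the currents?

1. Use the standard 10 Hz trains. Trains mislead when labelled cells fail to fire, as can happen soon after tamoxifen, or in Nts-Cre and Bhlhe22-Cre interneurons driven at 2 Hz in dimly lit, unsliced cord. These parvalbumin cells are already known to follow the intended stimulus under the intended conditions.

2. Book animals at the usual age. The driver is constitutive, so there is no induction interval to allow for.

3. Keep the established power, pulse width and slice preparation. Those are the conditions for which spiking has been verified.

4. Record repeated trains from each target, leaving time for recovery between them. Averaging reduces the trial-to-trial variation in release.

5. Confirm inputs that you intend to call monosynaptic with tetrodotoxin plus 4-aminopyridine. Do this last, because the drugs alter release.

6. Divide each mean current in the drug-free train by the first. Since every flash produces a presynaptic spike, missed spikes do not explain a decline. Report the ratios as the short-term dynamics of the light-evoked input.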